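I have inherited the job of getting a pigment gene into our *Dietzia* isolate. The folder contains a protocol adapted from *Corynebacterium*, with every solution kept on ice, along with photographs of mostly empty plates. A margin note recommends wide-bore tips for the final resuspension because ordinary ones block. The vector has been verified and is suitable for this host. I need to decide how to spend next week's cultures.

Most people would start with a voltage series, and I was tempted. But blocked tips suggest lumps, and cold washing can produce those in some actinomycetes. If buried cells hardly meet the plasmid, a stronger pulse is unlikely to rescue them. A protocol's success in *Corynebacterium* does not tell me how my cells will disperse.

So Monday's culture gets divided before it sees any ice. I will give each portion three water washes and one 10% glycerol wash, cold for one portion and at room temperature for the other. I will look at wet mounts, equalize the densities, give both finished suspensions the same brief chill and pulse them identically.

For each, I will divide the colony count by the product of micrograms of plasmid and fraction plated. I also need blank no-DNA plates and PCR confirmation. Viable counts could fool me, since a lump scores only once.

The idea comes from just one *Nocardia* strain, and the shielding explanation is unproven. I want agreement across independent cultures before I rewrite our protocol.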